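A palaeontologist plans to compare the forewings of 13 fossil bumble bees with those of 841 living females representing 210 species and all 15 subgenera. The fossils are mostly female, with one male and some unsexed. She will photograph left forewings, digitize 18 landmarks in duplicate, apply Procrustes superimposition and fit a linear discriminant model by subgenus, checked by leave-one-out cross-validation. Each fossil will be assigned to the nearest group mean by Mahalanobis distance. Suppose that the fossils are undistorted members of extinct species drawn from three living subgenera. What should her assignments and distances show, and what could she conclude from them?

I first wonder whether a female reference set can place the male and the unsexed fossils. Bumble bee wings do differ between sexes, but much of that difference is size, which Procrustes superimposition removes. To change an assignment, the remaining shape difference would have to carry a wing across a boundary along the axes that separate subgenera. Venation is largely shared between the sexes, so I would expect this mainly in already borderline cases. Most of the fossils are female anyway, so the overall pattern should survive.

Next I ask whether cross-validation measures the task she faces. With about four specimens per species, leaving one out usually leaves its conspecifics in the model, whereas an extinct species has none. Her accuracy will therefore be somewhat optimistic, and leaving out whole species would give a fairer figure. Still, 841 specimens are ample for 32 shape dimensions, and the variation within most subgenera already spans several species, so a new member should usually fall near its relatives.

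The nearest-mean rule also assigns every specimen somewhere, even one from a wholly extinct lineage. Under her supposition, the right group is always available, so this creates no error here. It does mean that assignment alone cannot prove membership.

I would expect most fossils to fall into their three true subgenera, perhaps with a few slipping into similarly shaped ones. Their distances should broadly overlap those of living species held out of the model, while tending to exceed those of the training specimens. She could conclude that the fossils have wing shapes consistent with those living subgenera, giving the runner-up distances and flagging the male and any close calls. A lone assignment to a fourth subgenus would be weak evidence, and the distances would not by themselves establish that the species are extinct or date their divergence.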